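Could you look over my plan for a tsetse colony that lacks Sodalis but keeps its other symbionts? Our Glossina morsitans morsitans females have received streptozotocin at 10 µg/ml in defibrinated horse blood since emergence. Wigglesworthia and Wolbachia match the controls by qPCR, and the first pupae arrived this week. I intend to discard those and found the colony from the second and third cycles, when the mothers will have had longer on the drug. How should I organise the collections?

Your first pupae and normal qPCR values arise because females on 2.5–20 µg/ml can complete one pregnancy and keep their Wigglesworthia even as their ovaries atrophy. The drug probably harms the fly directly. Expect at most one larva per mother in total, so save and screen the pupae you have.

Then start newly emerged flies on 0.5 µg/ml in every meal, about every 48 hours. This preserves fecundity while still giving Sodalis-free offspring. Mate females at three to four days and keep dosing throughout reproduction. The dose rests on evidence from one colony, so compare larvae per surviving female with untreated controls through at least cycle two.

Keep all pupae, sorted by cycle. Test offspring for Sodalis by exochitinase qPCR and microaerophilic culture, with untreated flies as positive controls. Check Wigglesworthia and Wolbachia copies per host genome against age-matched controls. Intercross the cleared cohorts on plain blood, confirm clearance in their progeny, and retest every two weeks.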